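See a healthy NAD+ value from a stored blood-spot extract, and you might hastily rule out deficiency. But this metabolite can rise in frozen water extracts, probably because enzymes survive and make more. Adding acetonitrile before freezing guards against that, while adding it afterwards undoes nothing.

Crystallographers meet something similar without any enzyme. They isolate a protein's paired form, refrigerate it, and can find days later that it has drifted into a mixture which won't crystallise. In both fields, the sample keeps evolving after you think you've finished it.

Now try this.

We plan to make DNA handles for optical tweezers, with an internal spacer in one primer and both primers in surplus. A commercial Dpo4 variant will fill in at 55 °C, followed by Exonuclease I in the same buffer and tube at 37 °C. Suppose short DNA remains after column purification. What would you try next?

Ask what else is still running during that last incubation, because it may be creating your contaminant. The polymerase is our surviving enzyme, and the short DNA our misleading NAD+. Call it leftover primer, and you'll keep adding exonuclease in vain.

Ordinary Dpo4 works at 37 °C, extending weakly paired primers into dimers that this single-strand nuclease can't remove. I'd suspect the variant too. So gel-purify the existing batch. Next time, column-purify immediately after fill-in to take away polymerase and dNTPs, add ThermoPol buffer to 1X, and only then digest. If we're right, the short band should disappear. Digest directly only when a sensitive gel finds no primers after PCR.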